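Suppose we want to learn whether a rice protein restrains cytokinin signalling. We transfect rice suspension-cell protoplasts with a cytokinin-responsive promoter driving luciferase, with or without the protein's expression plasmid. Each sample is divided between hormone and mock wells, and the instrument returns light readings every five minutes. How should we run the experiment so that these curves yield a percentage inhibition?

Light reflects all the active luciferase present, whenever it was made. Write the post-treatment areas under the curves as AUC(mock) = B and AUC(hormone) = B + S, where B is background and S is the induced contribution.

An inhibitor removing a fraction f of S changes total light by the fraction fS/(B + S). If S is a tenth of B, even complete inhibition removes only about nine percent. Subtracting mock isolates S, but retains the noise in B. The experiment must therefore make B small and S large.

Background builds after transfection, presumably as enzyme accumulates, and an overnight wait masks most induction in Arabidopsis suspension protoplasts. Hence begin reading at about six hours, treat at seven and integrate until seventeen.

Even then, S is small, apparently because endogenous B-type regulators are limiting. Hence co-express one, such as ARR2, which raises S roughly seven- to thirtyfold in Arabidopsis. Then f = 1 − S(regulator plus candidate)/S(regulator).

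These settings come from one Arabidopsis culture. For rice, vary starting time and regulator dose to maximise S relative to replicate scatter.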